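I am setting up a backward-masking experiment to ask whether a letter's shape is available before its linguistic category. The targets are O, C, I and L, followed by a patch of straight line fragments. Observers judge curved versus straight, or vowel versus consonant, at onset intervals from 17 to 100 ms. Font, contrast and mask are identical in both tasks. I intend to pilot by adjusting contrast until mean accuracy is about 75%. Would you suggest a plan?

Change the pilot so that it measures detection of each letter. Your fragments may swallow I and L while sparing O and C. An apparently empty display would then signal "straight" but say nothing about vowels, creating a shape advantage out of guessing.

1. Ask only whether a letter appeared, leaving half the trials blank. Interleave letters and intervals, and jitter the mask.
2. Obtain d′ = z(hit rate) − z(false-alarm rate) for every observer, letter and interval, with bootstrap limits.
3. Where performance is intermediate, check whether the weakest letters share an answer. Alter their stroke width or contrast, or add curves to the mask, and retest until all four match.
4. Carry each letter's settings into both tasks, along with a detection block.

Afterwards, fit accuracy as s + (1 − s)g, where s = 1 − exp(−(interval/α)^β) and g is the task's probability of guessing that letter's answer. Compare one α per letter with one per task by AICc. If letters win, the gap need not reflect processing. Matching itself remains untested, which makes these checks worthwhile.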